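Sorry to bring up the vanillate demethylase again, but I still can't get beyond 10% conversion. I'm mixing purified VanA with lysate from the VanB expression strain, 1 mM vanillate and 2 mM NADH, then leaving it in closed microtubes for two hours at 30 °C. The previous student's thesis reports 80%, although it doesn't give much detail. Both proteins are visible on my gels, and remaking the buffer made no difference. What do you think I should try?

My first suspect is the lysate using up your NADH. E. coli membranes oxidise it quickly, so 2 mM can disappear in minutes, taking the dissolved oxygen with it. Air-saturated buffer holds only about 0.23 mM oxygen, and each demethylation needs one molecule. Try 200 µL in a 2 mL tube, shaken with the lid open, and regenerate NADH with 20 mM glucose and 2 to 5 U/mL glucose dehydrogenase. Use 100 mM buffer at about pH 7.5, because regeneration produces acid. Failing that, add 1 mM NADH every 15 minutes.

The next possibility is that VanA lost its mononuclear iron during purification, which can happen while it still looks brown. Preincubate it for 15 minutes on ice with 100 µM fresh ferrous ammonium sulfate and 1 mM DTT, and avoid EDTA. If concentrated VanA is colourless, it lacks the Rieske cluster and needs remaking.

Third, there may be little active VanB, since a band says nothing about its flavin or cluster. Check that it is in the soluble fraction, and compare NADH-dependent cytochrome c reduction at 550 nm with an empty-vector lysate. If either protein is poor, express it again at 16 to 18 °C with added iron.

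You can separate these in one afternoon. Using about 5 to 10 µM VanA, run your current conditions, shaking alone, shaking with regeneration, that combination with iron, and finally everything with three times the lysate. Sample at 5, 30 and 120 minutes. An early burst that stops suggests depletion or inactivation, while a slow, steady rate suggests too little active enzyme. Before adding more VanA, try a quarter and a half of the dose with the lysate held constant. Surplus oxygenase can slow some multicomponent systems, probably by tying up scarce partners, though VanA may not behave that way. If the reaction still stalls with regeneration, add about 500 U/mL catalase against peroxide. Measure vanillate loss as well as product, because protocatechuate can oxidise or bind iron and make conversion look low.

If none of that helps, purify VanB or use resting cells coexpressing both proteins with glucose. The student's notebook is also worth finding, as that 80% may have come from whole cells or less substrate.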